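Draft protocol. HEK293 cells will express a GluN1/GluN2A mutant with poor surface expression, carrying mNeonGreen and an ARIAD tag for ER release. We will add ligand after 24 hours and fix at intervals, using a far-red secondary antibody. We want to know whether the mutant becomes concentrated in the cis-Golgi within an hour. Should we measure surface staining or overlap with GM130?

Comments. Bleed-through is little concern with green and far-red labels. The GM130 option does inspect a transit compartment, which can look empty while cargo streams through. Indeed, wild-type GluN1/GluN2A, unlike GluN1/GluN3A, can reach the surface within 60 minutes without visible Golgi enrichment. The cause is uncertain and labs differ, so anyone comparing export should check this and favour surface staining at 60 minutes.

But that error requires treating an amount as a rate, and your question concerns the amount itself. A flat curve would correctly mean no detectable concentration, however much had passed through. Surface staining couldn't tell you that, so use GM130.

1. Add 1 µM ligand and fix at 0, 15, 30, 45 and 60 minutes.
2. Permeabilize and stain for GM130.
3. Divide mean mNeonGreen intensity inside the mask by that outside, and compare with time zero.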